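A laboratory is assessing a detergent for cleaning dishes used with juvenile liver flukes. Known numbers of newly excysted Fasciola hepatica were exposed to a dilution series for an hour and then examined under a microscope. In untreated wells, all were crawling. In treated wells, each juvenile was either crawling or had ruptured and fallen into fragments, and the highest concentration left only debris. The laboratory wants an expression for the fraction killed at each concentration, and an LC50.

Start with the states that can produce a count. Of N juveniles in a well, let M be moving, P be intact and alive but motionless, and D be dead. Then N = M + P + D, and the fraction not moving is

(N − M) / N = D / N + P / N.

Reading this as mortality therefore overstates killing by P / N. With paralysing drugs, that term can be large, because intact juveniles can remain still and alive for days at about a thousand times the motility IC50. An independent viability stain is then needed to separate P from D.

In these wells, every juvenile that was not crawling had broken apart. Disintegration is direct evidence of death, so P = 0 and

fraction killed = (N − M) / N.

The ordinary count is valid, and staining would add nothing. Use the starting number for N, since one fluke can leave several fragments. No correction for background mortality is needed because all controls survived. Fit a binomial dose-response curve against log concentration, and report its midpoint as the one-hour LC50 with a confidence interval.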